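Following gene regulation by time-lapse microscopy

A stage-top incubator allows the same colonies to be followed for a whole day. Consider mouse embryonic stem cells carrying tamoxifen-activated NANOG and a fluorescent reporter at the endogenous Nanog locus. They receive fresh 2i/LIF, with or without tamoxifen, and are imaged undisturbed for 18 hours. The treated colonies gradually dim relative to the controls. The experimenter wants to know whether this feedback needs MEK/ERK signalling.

Film the response in serum/LIF with 1 µM PD0325901 as the only inhibitor, after at least two passages of adaptation. Although 2i contains this MEK inhibitor, it also contains CHIR99021, which raises phosphorylated ERK (pERK). The signal returns from about 8 hours after feeding, even in uninduced cells, so roughly half of the existing movie may show cells with active ERK. PD0325901 alone holds pERK down for a full day.

Image neighbouring serum/LIF chambers with neither drug, CHIR99021 alone, and both. Give each medium its own uninduced control, and confirm NANOG activation. Using background-subtracted median intensities from three or more biological replicates, calculate repression as 1 − (induced/uninduced).

The reporter cannot show ERK activity, and laboratories differ on the rebound. Therefore, blot sister cultures for pERK and total ERK at 1, 4, 8, 12, 16 and 24 hours, comparing media on one membrane. Expect dimming to persist in 2i and vanish with PD0325901 alone, which indicates dependence. Independence requires dimming while pERK stays suppressed for the entire recording.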